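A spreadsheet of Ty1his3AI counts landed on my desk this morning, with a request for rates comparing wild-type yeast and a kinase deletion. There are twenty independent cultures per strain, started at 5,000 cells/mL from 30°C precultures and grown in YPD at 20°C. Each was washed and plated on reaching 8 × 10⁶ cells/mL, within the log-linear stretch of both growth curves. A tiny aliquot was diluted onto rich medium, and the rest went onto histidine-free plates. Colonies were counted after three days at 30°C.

Before calculating, I should consider whether the handling distorted these counts. His+ frequencies become misleading when cultures enter stationary phase, where apparent rates may be some sixfold lower, or when cells are regrown before selection, since the His+ fraction erodes with doublings. Strains that went through different numbers of doublings would also concern me.

These cultures, however, were plated as they reached the same exponential density. They had no stationary period and no outgrowth. The three days at 30°C came after plating, when each cell was already founding its own colony. I can do the ordinary analysis.

1. I will convert the rich-plate counts to total viable cells per culture, N, using the dilution and volumes.
2. I will divide each culture's His+ count by its N to get a frequency. Zeros and jackpots stay in, because both belong to the expected distribution.
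3. I will estimate m, the expected number of events per culture, by fitting each strain's twenty counts to the Luria–Delbrück distribution by maximum likelihood. Essentially the whole culture was selected, so I need no adjustment for partial plating.
4. I will divide m by the strain's mean N to obtain its rate, since the inoculum is negligible beside the final population. I will scale the 95% confidence limits in the same way.
5. I will report the ratio of mutant to wild type with its confidence interval, using a likelihood comparison that allows for each strain's N.
6. I will record the harvest phase and doublings. Nominally, log2(8 × 10⁶ / 5,000) gives about 10.6 for both strains.

As always with this reporter, I will label the estimates apparent rates, because the model assumes equal fitness. There is no reason to apply a loss correction or ask for replacement cultures, so I can send the table this afternoon.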